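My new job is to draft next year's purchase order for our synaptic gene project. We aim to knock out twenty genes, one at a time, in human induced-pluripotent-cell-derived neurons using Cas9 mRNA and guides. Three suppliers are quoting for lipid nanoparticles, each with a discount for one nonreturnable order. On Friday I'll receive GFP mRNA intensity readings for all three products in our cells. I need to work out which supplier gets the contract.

What am I buying? Edited neurons. Friday's spreadsheet will only let me calculate the price of fluorescence. In cells like ours, a product can outshine another several times over while delivering less than half the editing, so I could lock us into the poorer reagent for a year. I can't put odds on that, because no one knows how common it is.

So I need trial quantities from all three suppliers, including whoever comes last on Friday. I'll load each with Cas9 mRNA and one shared, chemically modified guide from our panel, match total RNA, and treat three wells apiece. Two weeks later I'll record survival and sequence them all. The wait belongs in the purchasing timeline, since edits build slowly in neurons.

Then I'll check the leader again with freshly made particles on a separate batch of cells.

I'll ask the suppliers to hold their quotes meanwhile. The contract goes to the product with the best confirmed editing and enough surviving neurons for our assays.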